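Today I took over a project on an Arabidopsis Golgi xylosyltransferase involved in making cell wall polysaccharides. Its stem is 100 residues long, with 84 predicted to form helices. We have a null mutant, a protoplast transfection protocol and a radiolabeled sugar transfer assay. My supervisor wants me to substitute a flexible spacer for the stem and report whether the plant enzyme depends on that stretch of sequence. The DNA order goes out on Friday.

My first instinct is to order a 100-residue spacer, but that would not hold length constant. Helical residues span about 1.5 Å each, and extended ones span about 3.5 Å. If the enzyme did badly, I could not distinguish a missing sequence from an overlong tether. A tiny spacer has the opposite weakness, so even two failures could hide a working size between them.

I already have the structure prediction, which gives me (1.5 × 84 ÷ 3.5) + 16 = 52 residues for equal maximum reach. That agrees with the rough guide of 50–60% of the native count. Friday's order will therefore contain glycine-serine spacers of 4, 52 and 100 residues, with 52 as the lead. Real chains coil, and neither guide is established for plant enzymes, so the comparison itself has to tell me what works.

I will express these and wild type in the null background, measuring both the polysaccharide product and transfer activity in lysates. When I divide activity by immunoblot signal, I must include processed bands large enough to carry the full catalytic domain. Ignoring them could make the enzyme look better than it is.

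I also want colocalization with Golgi and endoplasmic reticulum markers. If a sluggish variant stays in the reticulum, I will suspect folding or export and consider another size.

The report will hinge on the most successful spacer. Should one restore everything, I will write that the sequence is dispensable for activity at that expression level. Should none do so, I will bracket the best with further lengths. I will check either outcome against individual helix deletions and a soluble form lacking the stem, remembering that the soluble form can be active when the anchored one is not.

Lastly, activity does not establish normal stability or assembly. Those call for a cycloheximide time course and co-immunoprecipitation of two differently tagged versions.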